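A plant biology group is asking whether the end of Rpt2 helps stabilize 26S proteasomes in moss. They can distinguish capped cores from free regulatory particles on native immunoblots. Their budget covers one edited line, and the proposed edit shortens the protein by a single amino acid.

**1. Which edit would be more informative?**

They should delete the complete three-residue HbYX docking motif.

**2. Why might one residue be too little?**

A partly trimmed tail may still contribute, making a negative result ambiguous. In budding yeast, one missing residue lets the chaperone Nas6 dissociate Rpt3 or Rpt5 mutant proteasomes. Rpt2 responds after losing all three, and more weakly.

**3. Will enough proteasome remain?**

It does in yeast, but neither that nor the three-residue rule is established in moss. They should check viability and starting 26S in their line.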